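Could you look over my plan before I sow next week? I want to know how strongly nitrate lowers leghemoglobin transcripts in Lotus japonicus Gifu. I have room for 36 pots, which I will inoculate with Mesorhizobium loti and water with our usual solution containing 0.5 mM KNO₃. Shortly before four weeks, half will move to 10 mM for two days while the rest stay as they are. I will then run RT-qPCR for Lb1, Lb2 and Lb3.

Grow every pot without nitrogen from inoculation, and keep your controls at 0 mM nitrate. Although 0.5 mM allows nodulation, two days of it can remove roughly one to two thirds of these transcripts, depending on the gene. A control that is already halved makes tenfold repression look fivefold.

For the final two days, give separate groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl as a salt control. Harvest together and report each gene against 0 mM. The effect of continuous 0.5 mM is uncertain, so add that group if you need to know it.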